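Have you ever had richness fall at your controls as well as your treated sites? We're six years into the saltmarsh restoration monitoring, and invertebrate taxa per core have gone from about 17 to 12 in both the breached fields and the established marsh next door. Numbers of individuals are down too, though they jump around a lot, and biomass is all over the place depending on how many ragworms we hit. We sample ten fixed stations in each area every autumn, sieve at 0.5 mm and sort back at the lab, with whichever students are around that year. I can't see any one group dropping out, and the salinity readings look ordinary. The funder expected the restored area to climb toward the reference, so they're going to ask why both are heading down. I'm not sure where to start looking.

I'd start with the sorting. A parallel fall across many groups, with changing students, suggests that small animals are being missed or taxa lumped. Finding fewer individuals also lowers richness by itself.

The quickest test is to have one experienced person re-sort about five early and five recent residues per area, blind to year, and re-identify the specimens. If recent residues hold more missed animals, reprocess what you can. Without residues, merge all years to a common taxonomic level, plot richness by sorter, and rarefy to equal counts. If rarefying removes the decline, falling numbers explain it, though those could be real or missed.

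Next, check for changes in core depth, sieve mesh, washing force, preservation, staining and sampling date. Rough washing or sieving live loses small worms, so compare old and current methods on paired cores.

If processing holds up, a shared environmental change is plausible despite normal salinity. Ask nearby monitoring schemes for their trends, and check whether accretion has left your stations higher and drier. Fresh cores a few metres away will test for damage from repeated visits.

Tell the funder that the decline also affects the reference, so it doesn't itself show restoration failure. Report the yearly difference between areas with confidence intervals, including composition. From now on, keep residues, mix both areas among sorters, and have 10% of samples rechecked.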